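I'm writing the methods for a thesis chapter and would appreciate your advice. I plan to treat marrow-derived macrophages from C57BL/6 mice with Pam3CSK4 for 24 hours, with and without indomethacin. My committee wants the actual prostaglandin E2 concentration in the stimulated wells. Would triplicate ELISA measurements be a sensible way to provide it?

The usual approach takes ELISA at face value, but here it can read notably higher than liquid chromatography with tandem mass spectrometry (LC-MS/MS). Indomethacin cannot establish specificity, because related lipids drop too. Experience differs across labs, so send three or four split supernatants through ELISA and isotope-dilution LC-MS/MS. Their accuracies remain uncompared here, so also run your stimulated indomethacin sample with and without a known PGE2 addition, recalibrating any assay that misses it. Unless both recover that addition and agree on your samples, reserve ELISA for large changes and report spike-verified LC-MS/MS concentrations.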